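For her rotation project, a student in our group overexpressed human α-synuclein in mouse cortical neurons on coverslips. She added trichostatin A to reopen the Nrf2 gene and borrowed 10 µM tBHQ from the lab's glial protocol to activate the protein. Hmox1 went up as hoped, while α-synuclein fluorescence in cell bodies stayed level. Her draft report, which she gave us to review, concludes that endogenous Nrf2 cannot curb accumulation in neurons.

The weak step is the borrowed activator. Astrocytes lower α-synuclein with 10 µM tBHQ, but neurons have much poorer antioxidant protection, and the same dose induces their stress gene Jun and starts to kill them. Hmox1 can rise all the while. One possible, unconfirmed reason for her level signal is that drug-induced oxidative stress drives accumulation as much as Nrf2 opposes it.

We would ask her to find a compound that delivers the same activation with less harm. She should run 1, 10 and 50 µM tBHQ beside 5, 50 and 250 nM CDDO-TFEA for 8 hours. Srxn1 qPCR in astrocytes will show which doses are equally active, something repressed neurons cannot reveal. Jun in astrocyte-free neurons, together with survival one to two days later, then decides between those doses. The likely choice is 250 nM CDDO-TFEA, which activates about as strongly as 50 µM tBHQ while sparing neurons, though her own cells must bear this out.

New coverslips should receive 8 hours of 1 µM trichostatin A and 24 hours of the selected compound. A decrease that requires both drugs and disappears in Nrf2 knockouts would reverse her conclusion.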